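Biology reuses its parts, so an experiment built to subtract one function often subtracts two, and makes the first look too important. Take HIV integrase. Mutate the surface that binds viral RNA, and particles mature badly. You'd like to conclude that RNA binding drives maturation. But that surface also binds a host protein, INI1, and you've lost both contacts. All you know is that the surface matters.

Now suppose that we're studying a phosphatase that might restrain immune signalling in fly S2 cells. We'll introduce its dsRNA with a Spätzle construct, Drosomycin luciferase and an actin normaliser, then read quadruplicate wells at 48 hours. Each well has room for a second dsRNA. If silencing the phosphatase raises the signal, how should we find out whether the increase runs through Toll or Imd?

We need to cut one route while leaving its neighbour working, and a shared part can't give us that. You might reach for Relish, the textbook Imd factor. But think of Relish as the integrase surface, and the pathways as its two partners. The increase could vanish, and you'd call a Toll regulator an Imd regulator.

That's because this reporter can need Relish as well as Dorsal, although upstream Imd components are dispensable. We don't know the mechanism, and labs get differing results, so calibrate those knockdowns in your own cells.

Happily, we can separate our two functions by moving upstream. Confirm that Imd dsRNA suppresses an Attacin A reporter after four hours with heat-killed E. coli. Then co-silence the phosphatase with MyD88 or with Imd, and see which adaptor the increase requires.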